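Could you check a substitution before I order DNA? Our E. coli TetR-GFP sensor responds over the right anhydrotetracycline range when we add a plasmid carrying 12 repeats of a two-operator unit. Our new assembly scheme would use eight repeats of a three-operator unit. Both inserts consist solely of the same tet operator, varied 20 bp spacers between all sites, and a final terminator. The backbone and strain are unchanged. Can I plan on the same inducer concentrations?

Yes, keep your current concentrations. Equal operator counts can mislead when one array holds its operators inside intact promoters, because those sequester TetR less effectively than bare, spaced operators. Neither of your inserts contains a promoter, and their spacing matches, so ordinary counting applies.

Sites per cell equal repeats × operators per repeat × plasmid copy number. Both 12 × 2 and 8 × 3 give 24 sites on the same backbone. Order the insert, confirm its length by digest, and run your usual titration, expecting about the same midpoint, leak and fold induction.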